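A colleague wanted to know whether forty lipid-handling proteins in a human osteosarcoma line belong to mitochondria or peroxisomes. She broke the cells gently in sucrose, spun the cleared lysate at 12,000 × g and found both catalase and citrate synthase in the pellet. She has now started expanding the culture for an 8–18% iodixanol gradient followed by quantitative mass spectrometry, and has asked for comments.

Organelles that share pellets can still have reproducibly different profiles across them. Finely stepped spins can clearly distinguish mitochondria from peroxisomes after gentle lysis, probably through size, whereas her gradient may leave them close. She should collect nine pellets up to about 120,000 × g, keep the supernatant, and compare each protein's normalised profile with markers. Peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion are likelier overlaps. Evidence is narrow and laboratories differ: in mouse liver, pelleting followed by denser iodixanol works well. She should therefore blot pilot fractions for both markers.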